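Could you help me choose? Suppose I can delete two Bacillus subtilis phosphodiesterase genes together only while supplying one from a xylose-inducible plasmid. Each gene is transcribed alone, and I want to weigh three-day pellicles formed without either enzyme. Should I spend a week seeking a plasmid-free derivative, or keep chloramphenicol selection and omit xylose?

Polar effects are the usual worry, but neither gene shares a transcript. Notice instead that your second option treats a requirement of construction as a requirement for life. A procedure can fail to deliver a viable mutant, and a backup copy left in place may never switch off fully.

Here, leaked enzyme could make the pellicles resemble the single mutant's, hiding the genes' joint contribution. Chloramphenicol and plasmid burden could push the mass either way. Whether your pair is dispensable remains an open question, so spend the week.

Freeze the strain, then dilute several cultures 1:1,000 daily in rich medium without drug or xylose. Replica plate at each passage, keep the earliest sensitive clones, and confirm both deletions and plasmid loss by PCR. Sequence the parent, intermediate and cured clones. Test any extra mutation by restoring that gene in the cured strain and disrupting it in the parent. Deplete only if curing gives no healthy, unsuppressed clone. Otherwise, weigh the null's pellicles beside plasmid-free wild type and single mutants, with neither additive.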